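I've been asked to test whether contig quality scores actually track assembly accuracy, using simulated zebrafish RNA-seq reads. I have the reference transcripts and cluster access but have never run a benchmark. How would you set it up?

I'd simulate reads from known transcripts, assemble them de novo, and compare each contig's quality score with its accuracy measured against those transcripts. Take one million pairs through the whole process first to catch format and naming problems cheaply.

- Build the truth set from one Ensembl release, keeping isoforms and paralogues but excluding alternative scaffolds. Quantify a real zebrafish library with RSEM to get realistic abundances and errors, since uniform coverage makes assembly too easy.

- Use rsem-simulate-reads to generate about 30 million pairs, modelled on a 100 or 150 base paired-end library. Make three replicates with recorded seeds, and save the true counts.

- Assemble each with Trinity and rnaSPAdes, so your conclusion doesn't depend on one assembler. Requesting 16 cores, 64 to 128 GB and a day or two per job is a reasonable start.

- Score the unfiltered assemblies with TransRate and RSEM-EVAL, using the reads that built them and withholding the reference.

- Align contigs with blastn to the transcripts that actually produced reads. For each best match, calculate precision as matching bases over contig length, recall as matching bases over transcript length, and their harmonic mean, the F-score. Count overlapping alignments once, and give unmatched contigs zero.

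- Plot score against F-score and report Spearman correlations for each replicate, with and without unmatched contigs. If the scores will be used for filtering, add precision-recall curves, defining a correct contig beforehand, for example as F of at least 0.9.

- Look for accurate contigs with bottom scores. Redundant contigs can lose their reads to a better contig, and enough of them can reverse which tool correlates better. Flag those at TransRate's minimum or with RSEM-EVAL impact scores at or below zero, and check their assigned read counts. Report correlations with and without contigs flagged by either tool, naming a winner only if both analyses agree.

The most useful control is to try length and coverage alone as predictors, then repeat the comparison within length and expression bins. A worthwhile score should add information beyond both.

To learn which errors a score detects, deliberately split, fuse or duplicate some reference transcripts and rescore. Simulations lack much of the mess in real libraries, so finish by checking that the pattern holds with real reads, where some apparent errors will be unannotated transcripts.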